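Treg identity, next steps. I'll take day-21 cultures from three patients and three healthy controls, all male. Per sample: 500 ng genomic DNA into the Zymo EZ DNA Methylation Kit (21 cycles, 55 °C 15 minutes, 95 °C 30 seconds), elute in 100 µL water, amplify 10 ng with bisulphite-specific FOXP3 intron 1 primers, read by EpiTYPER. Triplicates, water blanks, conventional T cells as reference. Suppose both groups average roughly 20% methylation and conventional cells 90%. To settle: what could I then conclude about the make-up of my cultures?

Any unmethylated cytosine that escapes bisulphite conversion reads as methylated, and the 90% reference would not reveal this. However, 500 ng is a suitable input, repeated denaturation aids conversion, and the primers favour converted DNA. Residual failure should be roughly a percent or two, against a 70-point gap. It would also make me underestimate Treg content, so it cannot explain the low methylation in my cultures.

All donors are male, so no correction for an inactive X is needed, and each cell contributes one FOXP3 copy. Taking Tregs as essentially unmethylated at the intron 1 TSDR and conventional cells as 90% methylated, the Treg fraction is (90 − 20)/90, or about 78%.

I could conclude that both sets of cultures contain roughly 80% cells with the epigenetic mark of committed Tregs, with about a fifth being conventional or uncommitted cells. Transient FOXP3 expression after activation does not produce this demethylation. Patient cultures look similar to controls, though three per group cannot resolve small differences.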